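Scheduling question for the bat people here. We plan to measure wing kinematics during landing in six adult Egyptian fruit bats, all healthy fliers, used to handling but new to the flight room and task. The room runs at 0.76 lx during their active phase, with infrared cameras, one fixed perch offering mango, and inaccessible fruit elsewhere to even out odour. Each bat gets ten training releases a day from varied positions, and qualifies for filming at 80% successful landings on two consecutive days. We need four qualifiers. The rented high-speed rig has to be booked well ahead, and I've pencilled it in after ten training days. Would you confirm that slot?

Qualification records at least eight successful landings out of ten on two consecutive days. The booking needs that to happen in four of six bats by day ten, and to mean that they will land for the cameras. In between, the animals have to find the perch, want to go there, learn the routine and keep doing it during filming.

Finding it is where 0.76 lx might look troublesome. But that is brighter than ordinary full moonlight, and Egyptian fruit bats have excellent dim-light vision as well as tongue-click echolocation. Does being able to get about in that light mean that they can learn a new perch in it? From their biology I would have expected so, and no inspection of this schedule would tell me otherwise. It took an experiment to show that newcomers started this dim can still be short of criterion after roughly a hundred releases each. Those taught first at about 28 lx can learn the task and then perform it at 0.76 lx. The evidence is thin, and the idea that they need a good view to memorize the room is only a possibility. Still, turning the lights up costs little compared with a wasted rental.

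I would not confirm the slot as planned. Start all six at about 28 lx with the perch in its final position, and train to 80% on two consecutive days. Then drop to 0.76 lx and require the same score again, which is the check that they will land under filming conditions. Pencil in a later slot, and make it firm once four have requalified.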